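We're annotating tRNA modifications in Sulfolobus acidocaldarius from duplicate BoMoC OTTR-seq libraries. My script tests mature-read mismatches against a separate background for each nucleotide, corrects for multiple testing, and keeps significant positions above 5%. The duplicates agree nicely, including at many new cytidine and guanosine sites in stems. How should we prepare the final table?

Regrade those stem sites before publishing. Unmodified guanosines and cytidines frequently misread above 5%. Because some positions are inherently noisier than others, they can pass your nucleotide-specific test and reproduce perfectly.

Use each nucleotide's upper-quartile rate as its background and retain adjusted p < 0.05, but reserve high confidence for **G/C rates exceeding 10% and A/U rates exceeding 5%**. Label the remaining significant positions moderate-confidence, as they mix noise with weak real signals. These boundaries are only starting values: if unannotated G/C calls still scatter just above 10%, inspect that background and consider going higher.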